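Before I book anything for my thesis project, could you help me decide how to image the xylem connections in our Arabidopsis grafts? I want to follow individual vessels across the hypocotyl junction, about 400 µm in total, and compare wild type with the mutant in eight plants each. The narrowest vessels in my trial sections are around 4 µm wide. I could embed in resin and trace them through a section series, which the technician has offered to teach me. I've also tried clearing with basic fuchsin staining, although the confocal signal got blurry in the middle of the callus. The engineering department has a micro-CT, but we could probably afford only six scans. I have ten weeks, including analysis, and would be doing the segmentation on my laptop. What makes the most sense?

I'd go with serial resin sections. They will resolve 4 µm vessels right through the callus, you can afford all sixteen plants, and you have someone to teach you. Six micro-CT scans would leave only three plants per genotype, and you'd need roughly 1 µm voxels with good contrast to follow the narrowest vessels.

Fix all grafts at the same age, with a few spares, in 2.5% glutaraldehyde under gentle vacuum, and embed in LR White or your technician's usual resin. Trim the scion and rootstock to different lengths so you know which end is which. Cut 2 µm transverse sections, stain with 0.05 to 0.1% toluidine blue, and photograph at 0.5 µm per pixel or finer. Record every lost section, since a gap can masquerade as a failed connection.

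That means about 200 sections per plant and 3,200 overall, so time is your main risk. Spend the first two weeks taking one graft all the way to a tracing while embedding the rest. Allow five weeks for cutting and imaging, tracing as you go, and three for finishing the analysis. Book a slide scanner if there is one.

Align and trace cropped images in Fiji's TrakEM2, which will run on a laptop. Mark vessel centers instead of outlining walls, and score the proportion of scion vessels that connect to the rootstock, blind to genotype, with one value per plant.

If the pilot is too slow, photograph every second section outside the junction's most tangled part. It's also worth trying a longer ClearSee treatment with a glycerol objective on a few spares. If that makes the callus center sharp, switch to confocal, which would be much faster.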